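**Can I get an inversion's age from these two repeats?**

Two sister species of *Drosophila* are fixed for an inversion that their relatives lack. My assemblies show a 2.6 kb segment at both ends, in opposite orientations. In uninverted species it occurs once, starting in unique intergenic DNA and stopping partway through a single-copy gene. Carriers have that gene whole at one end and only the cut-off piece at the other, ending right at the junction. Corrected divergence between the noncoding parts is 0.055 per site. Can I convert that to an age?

**Best answer**

Yes, the usual calculation applies.

It goes wrong when an inversion breaks between genes that had already duplicated in tandem. One copy gets carried to the far end and flipped, and the pair's divergence includes all the time they spent side by side. You would suspect this if you had two complete genes, especially members of a tandem family.

Your repeat, though, is an arbitrary piece of chromosome, with intergenic DNA and a gene fragment that stops at the junction. Repair of staggered breaks leaves just this structure, and it creates the duplicate and the inversion together. Dating one therefore dates the other.

Use T = K/(2r), where K is your noncoding divergence and r is the neutral rate per lineage, about 0.011 per site per million years in *Drosophila*. That gives 0.055/0.022, or **about 2.5 million years**.

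Report this as the inversion's age, with uncertainty from both K and r. If you have a dated species tree, make the routine check that it falls between your two species' common ancestor and their split from the nearest noncarrier.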